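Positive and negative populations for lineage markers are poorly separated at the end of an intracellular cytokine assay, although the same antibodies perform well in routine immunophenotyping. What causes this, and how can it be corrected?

The likeliest cause is fixation and permeabilization, which can damage epitopes and raise background, especially when lineage antibodies are added afterward. Stain surface markers first for 20 to 30 minutes at 4°C, wash, and limit fixation to about 20 minutes. If you must stain afterward, use clones validated on fixed cells and retitrate them. Avoid methanol, which damages PE, APC and their tandems.

Stimulation also removes markers from the surface. PMA strongly reduces CD4, TCR stimulation lowers CD3 and sometimes CD8, and activated cells shed CD16 and CD62L. Adding compatible CD3, CD4 and CD8 clones to the intracellular mix recovers some internalized signal, while an ADAM17 inhibitor during culture limits shedding.

If the negatives have risen or broadened, suspect dead cells, nonspecific binding or spread from bright cytokine channels. Include a fixable viability dye and Fc block, wash twice in perm buffer, and fix your compensation controls like your samples.

To distinguish these, stain stimulated and unstimulated cells three ways: unfixed, before fix/perm and after fix/perm. Loss in unfixed, stimulated cells indicates downregulation, whereas loss in unstimulated cells after processing implicates fix/perm.

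If separation remains poor, move the affected markers to brighter dyes. For CD4, you can fall back on gating CD3+ CD8-negative cells, accepting that this includes double-negative T cells.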